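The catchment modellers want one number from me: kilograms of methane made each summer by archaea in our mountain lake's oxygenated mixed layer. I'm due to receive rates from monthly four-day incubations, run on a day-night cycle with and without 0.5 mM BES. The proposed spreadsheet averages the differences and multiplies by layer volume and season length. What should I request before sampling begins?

That total depends on each difference representing methanogens. However, BES lifts net production in around a third of incubations like these. Averaging in the resulting negative differences would drag my total down, and setting them to zero would assert an inactivity I haven't shown.

I'll request starting and final samples for mcrA and methanogen 16S rRNA genes and transcripts, and check them before interpreting any lower or unchanged rate. They can't supply kilograms themselves. Months with a BES increase will go to the modellers as unresolved, and I'll offer provisional estimates only where a decrease coincides with expressed markers.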